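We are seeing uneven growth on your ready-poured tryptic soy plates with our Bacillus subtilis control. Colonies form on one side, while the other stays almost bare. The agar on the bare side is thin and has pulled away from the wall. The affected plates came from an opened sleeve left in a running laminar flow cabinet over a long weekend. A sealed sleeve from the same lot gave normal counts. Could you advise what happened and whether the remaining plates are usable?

The plates almost certainly dried out in the cabinet. Continuous airflow over a long weekend removes a lot of water, even with the lids on, and the most exposed side usually dries fastest. That explains why the agar has thinned and pulled away from the wall. With less available water and more concentrated salts, that side no longer supports normal growth. The normal counts from your sealed sleeve indicate that both the lot and your control strain are performing properly.

Please discard all the plates from the opened sleeve, including any that look normal, as recovery can fall before shrinkage is visible. Adding water will not reliably restore them. Any tests run on those plates should be treated as invalid and repeated where possible, particularly those with low counts or no growth. If you work under a quality system, record the exposure and review any results already reported.

The sealed sleeves are fine to use until their expiry date, provided they have been stored as labelled. Keep them inverted, away from light, and clear of fans or surfaces where they could freeze. Let a chilled sleeve reach room temperature before opening it, take out only what you need, then reseal it, date it and return it to storage. If the agar surface is wet, 10 to 20 minutes in the cabinet with the lids ajar is usually enough, and a timer helps prevent plates from being forgotten.

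For your repeat, use plates from a sealed sleeve and check that the agar is smooth, even in depth and touching the wall all round. Run your B. subtilis control alongside at about 50 to 100 CFU per plate, using your usual incubation conditions and acceptance limits.

Should a freshly opened sleeve show thin agar or uneven growth, set it aside and send us the lot number, storage details and photographs of the plates and packaging, so that we can investigate a possible filling or sealing fault.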